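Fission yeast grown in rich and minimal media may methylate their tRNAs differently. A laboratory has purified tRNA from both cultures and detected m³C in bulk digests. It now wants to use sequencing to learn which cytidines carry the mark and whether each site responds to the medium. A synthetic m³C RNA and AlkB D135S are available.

Suppose a fraction f of molecules is methylated at a site. The reverse transcriptase crosses m³C with probability b and miscopies it in a fraction m of crossings. If unmodified molecules are copied cleanly, the mismatch rate among spanning reads is fbm / (1 − f + fb).

Detection therefore needs high b and m, both specific to the enzyme at m³C. Neither follows from ordinary fidelity or m¹A bypass, the usual arguments for HIV-1 RT and RT-1306. The M-MuLV derivative ProtoScript II does well on both counts, so start there.

Copy adapter-ligated RNA in its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, followed by a precautionary 16 hours at 35 °C. Ligate the second adapter to the cDNA to capture stops. Since rankings may vary with sequence and buffer, estimate bm on the synthetic RNA as mutated read-through reads divided by all reads reaching the site.

Demethylation lowers f, so genuine signals should fall after AlkB. Begin with sites having at least 20 reads and 20% mismatches that drop by half or more. Without calibration, differences between media are relative, and new sites remain candidates until independently confirmed.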